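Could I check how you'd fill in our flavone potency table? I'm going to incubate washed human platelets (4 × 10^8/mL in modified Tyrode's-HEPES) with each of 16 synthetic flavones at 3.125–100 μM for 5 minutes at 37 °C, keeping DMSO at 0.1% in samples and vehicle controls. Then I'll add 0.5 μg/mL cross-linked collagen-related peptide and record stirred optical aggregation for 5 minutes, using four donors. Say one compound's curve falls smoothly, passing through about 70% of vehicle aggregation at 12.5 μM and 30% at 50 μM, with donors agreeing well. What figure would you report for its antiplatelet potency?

Your two points sit symmetrically around 50% of vehicle aggregation, so on a log concentration axis the midpoint is their geometric mean, √(12.5 × 50) = 25 μM. They imply a Hill slope of roughly 1.2, which is unremarkable, and the midpoint is well bracketed by your range.

I would consider solubility, since flavones can precipitate in buffer with only 0.1% DMSO, limiting the dose and adding turbidity. To move this estimate much, that would have to happen at or below about 25 μM. Inhibition that keeps increasing smoothly to 50 μM argues against it, although I would inspect the 100 μM samples before letting them define the bottom of the fit.

The other issue is how far the number carries. Flavones often bind albumin strongly, so considerably more compound might be needed in plasma, and a stronger stimulus could also shift the curve. That matters for predicting activity in blood, but it doesn't undermine a comparison of sixteen compounds in washed platelets at one agonist concentration.

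I would report an IC50 of about 25 μM for inhibition of aggregation induced by 0.5 μg/mL cross-linked collagen-related peptide in washed human platelets. Take the final value from each donor's full curve, giving the geometric mean and confidence interval for the four donors, and put the platelet count and 5-minute preincubation in the table legend.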